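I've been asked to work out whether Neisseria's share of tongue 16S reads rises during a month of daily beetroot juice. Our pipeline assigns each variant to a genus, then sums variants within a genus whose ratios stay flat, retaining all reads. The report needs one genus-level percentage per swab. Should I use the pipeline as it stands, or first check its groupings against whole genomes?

Grouping by parallel movement makes me pause, because distinct things can rise and fall together. Two Neisseria species living side by side might be fused, while copies from one cell might be left apart if the strain mixture shifts. Either would spoil a count of organisms.

To spoil my percentage, though, an error would have to move reads into or out of the genus, or change the total. These merges stay within a genus and discard nothing, so the sum is identical however the variants are grouped.

I'll use the pipeline as it stands, add up the Neisseria reads, and divide by each swab's total.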